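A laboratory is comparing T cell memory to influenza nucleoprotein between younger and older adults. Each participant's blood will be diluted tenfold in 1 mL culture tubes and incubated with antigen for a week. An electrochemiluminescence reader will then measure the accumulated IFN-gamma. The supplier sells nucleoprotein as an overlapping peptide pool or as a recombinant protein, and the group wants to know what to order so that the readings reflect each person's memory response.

Start from what the reader measures. Accumulated IFN-gamma is roughly the sum, over all days, of responding cell number multiplied by secretion per cell, less any cytokine lost.

Specific cells are initially rare. They multiply over several days, so the later terms should dominate that sum, provided stimulation continues.

Now let the antigen decay. If it disappears early, expansion and secretion falter, and the largest terms vanish. An overnight assay needs only the first term and is spared. Short peptides probably meet this fate among blood proteases, whereas intact protein seems to last longer. A pool can thus succeed overnight, or with isolated mononuclear cells, yet read near zero here, however sensitive the instrument.

It follows that the group should order recombinant protein. Use 5 µg/mL, aim for endotoxin below 0.1 EU/mL, and subtract each participant's medium control.

The decay premise is unproven, and findings vary between laboratories. Test it by running both formats overnight and for a week in known responders. Peptides that work only overnight implicate the format.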